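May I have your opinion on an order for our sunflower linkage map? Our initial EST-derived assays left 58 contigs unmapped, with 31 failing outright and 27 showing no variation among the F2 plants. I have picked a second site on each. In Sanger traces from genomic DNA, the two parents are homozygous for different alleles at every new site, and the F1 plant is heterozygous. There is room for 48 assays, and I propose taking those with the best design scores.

Order the best-scoring 48 as you propose. An earlier monomorphic result lowers a contig's prospects when the next SNP is only a prediction from the same EST reads, which may have misled you once already. Your traces show that every new site is heterozygous in the F1, so it should segregate in the F2 whatever happened to the first assay. Both groups can compete equally. Check the oligos against the genomic traces for introns and neighbouring variants, avoid the failed oligo positions, and run the parents and F1 as controls.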